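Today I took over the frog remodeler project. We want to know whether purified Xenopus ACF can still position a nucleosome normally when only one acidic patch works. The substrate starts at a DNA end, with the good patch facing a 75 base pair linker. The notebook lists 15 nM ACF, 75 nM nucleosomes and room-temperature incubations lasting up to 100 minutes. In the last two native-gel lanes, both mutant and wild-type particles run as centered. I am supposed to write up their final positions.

These bands arise because a centered nucleosome migrates more slowly than one at either end. ISWI enzymes move an asymmetric octamer toward its good patch, so mine should rise in the gel as it reaches the middle and drop as it continues. A course that stops early would show only the rise and look just like wild type.

That could easily have happened here. If this ACF binds as a dimer, at most 15/(2 × 75), or a tenth, of my nucleosomes have a pair at any moment. Movement should also slow as the linker ahead runs out. The drop could take overnight to days, so I chiefly need more time and a comparison with plenty of enzyme.

First, I will rerun the reaction with samples at 0, 1, 4, 16 and 60 minutes and at 4, 17, 48 and 90 hours. Next to it I will set up 200 nM ACF, catching 15 and 30 seconds as well. If the two seem to end differently, my first suspicion will be that the dilute one is unfinished.

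I will include symmetric wild-type particles and keep an ATP-free tube for all 90 hours to reveal spontaneous sliding or decay. For every lane I will calculate the centered, end-positioned and free DNA fractions. Hexasomes or free DNA that appear only with ATP may be true products of sliding off the end.

I will name an endpoint only if late samples separated several-fold in time agree and look like the 200 nM result. If movement stops, one aliquot gets fresh ATP and another gets fresh enzyme. If it is still going, I will report just its direction. Finally, I will use histone-DNA cross-linking to learn which end is occupied and whether the octamer overhangs it.

The slow timing is known only qualitatively, from fly ACF. The frog complex may be quicker, and my first long run will show whether I can trim the schedule.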